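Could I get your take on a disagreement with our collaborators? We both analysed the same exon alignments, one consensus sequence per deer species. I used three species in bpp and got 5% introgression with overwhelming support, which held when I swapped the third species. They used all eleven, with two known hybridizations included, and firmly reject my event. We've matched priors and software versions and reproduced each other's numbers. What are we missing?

Probably neither of you has made a mistake. With one sequence per species, decisive bpp support for a few percent introgression can appear or vanish depending on which species and other events are included. Your trio may be assigning gene flow from elsewhere to its only edge, and swapping the third species can leave that problem intact. But the full analysis isn't automatically right either.

I'd do the following, in order:

- Fit your edge in all eleven species and in sets of about five that include the known hybridizing lineages, each with and without those events. Start the slow full runs first, using random halves of the loci for speed and replication. Tabulate phi, its interval and the Bayes factor, since modelling other events can strengthen support as well as remove it.
- Simulate about ten datasets under their fitted model without your event, then run your trio analysis on each. Recovering about 5% shows that their history can produce your result. Also simulate with your event to check that their analysis would detect it. Neither test exposes what both models omit.
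- If that doesn't settle it, examine their model. A misplaced or reversed edge could absorb your signal, and rate variation matters more across eleven species, so try alternative placements and a relaxed clock.

The cause of this instability is uncertain. Consensus sequences merge alleles and leave population sizes poorly estimated, so inspect the donor's and recipient's theta intervals. If you have the reads, recall diploid genotypes and use bpp's phase option. More individuals, especially of the recipient, may also help.

Agree beforehand on which outcomes would change your minds. Claim the event only if support persists across species sets and models, including all eleven species. While the verdicts conflict, report both and call it unresolved.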